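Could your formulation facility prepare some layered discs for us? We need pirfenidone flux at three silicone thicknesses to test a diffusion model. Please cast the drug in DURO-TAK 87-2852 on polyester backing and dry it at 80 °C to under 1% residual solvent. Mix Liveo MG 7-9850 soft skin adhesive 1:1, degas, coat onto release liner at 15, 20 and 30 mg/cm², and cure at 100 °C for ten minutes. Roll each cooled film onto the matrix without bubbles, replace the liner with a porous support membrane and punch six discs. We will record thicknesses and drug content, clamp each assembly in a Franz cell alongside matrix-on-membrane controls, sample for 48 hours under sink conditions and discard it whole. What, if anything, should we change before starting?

The coat weights correspond to roughly 150, 200 and 300 µm of silicone, a twofold range that should be measurable with recorded thicknesses and replicate discs. The soft skin adhesive cures by platinum-catalysed addition, so I first wonder about inhibition by the drug or acrylic components. However, it is cured separately and cooled before meeting the matrix, which removes that opportunity. Films this thin heat within seconds to a minute, making ten minutes at 100 °C reasonable.

Next I compare diffusion with the sampling period. For a small neutral molecule like pirfenidone, I would guess a silicone diffusivity of 10⁻⁷ to 10⁻⁶ cm²/s. The thickest layer then has a lag of roughly three to twenty-five minutes, far below 48 hours. Drug will also enter the silicone before mounting, but that should mainly affect the earliest samples.

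Diffusion in the acrylic is probably much slower, so its growing depletion zone may eventually control release and bring the curves together. Against that, pirfenidone probably partitions weakly into silicone, which increases that layer's resistance. The crossover is something the model should describe, and the matrix-on-membrane controls supply the comparison needed.

Some drug could be lost during drying, but measured content accounts for that. Weak adhesion between silicone and acrylic would matter in a worn patch, whereas these discs stay clamped and are discarded whole. The crosslinked gel should not flow far into the support, and clamping mainly compresses the rim.

That leaves the liner. Silicone gel cured against an ordinary siliconised liner can bond to its coating, and this soft film must peel away intact. The liner is unspecified, so this is a matter of choosing suitable stock.

I would go ahead with the protocol as written, confirming only that the liner is compatible with silicone gel by peeling one cured offcut before lamination. I am fairly confident the discs will give interpretable fluxes at all three thicknesses.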